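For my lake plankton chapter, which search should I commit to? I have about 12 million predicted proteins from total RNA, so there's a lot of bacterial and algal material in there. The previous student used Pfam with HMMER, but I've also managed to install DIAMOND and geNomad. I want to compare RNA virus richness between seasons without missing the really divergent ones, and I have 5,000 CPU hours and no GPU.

Commit to HMMER, but use RdRp-scan or NeoRdRp profiles, which cover divergent polymerases better than Pfam. The alignments behind Pfam's PF05919 and PF00680 have also included reverse transcriptase relatives, so bacterial and algal retroelements could inflate richness even at strict E-values. Run hmmsearch at 1e-5, fixing -Z to your total protein count if you split the input. It should fit your budget, but time 1% first.

Keep hits that score clearly higher against RdRp than reverse transcriptase profiles. Use DIAMOND against nr only on these, removing characterized cellular proteins and remaining reverse transcriptases while keeping candidates with motifs A, B and C that match nothing or only uncharacterized proteins, which may be unlabelled RdRps. geNomad is useful for annotating the corresponding contigs, but is less suited to short, highly divergent fragments.

For richness, cluster the same polymerase core region at 90% amino acid identity so fragments aren't counted twice. Then map reads back and compare seasons at equal non-rRNA read depth, since deeper libraries will otherwise look richer.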